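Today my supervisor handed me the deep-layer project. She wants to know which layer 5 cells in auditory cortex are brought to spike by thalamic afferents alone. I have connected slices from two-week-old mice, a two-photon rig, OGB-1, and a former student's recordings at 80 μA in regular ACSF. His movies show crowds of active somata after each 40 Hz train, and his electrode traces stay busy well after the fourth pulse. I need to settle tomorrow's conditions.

Those busy traces look like UP states, so most of his somata were probably recruited by other cortical cells. I am tempted to try 20 μA. However, the network can ignite more easily than direct targets fire, and by the time it falls silent I may have hardly anyone left to count. Little evidence underlies that ordering, so I will run an intensity ladder first.

Then I will set the current to give UP states trial after trial and perfuse high-divalent ACSF, made with 4 mM CaCl₂ and 4.2 mM MgCl₂ and omitting phosphate and sulfate. My requirement is no UP states and an unaltered early field potential. Leftover bursts mean trying slightly less current in both solutions.

Once that holds, I will average at least nine sweeps there and take cells exceeding three baseline standard deviations in ΔF/F over around 130 ms. The raised spike threshold may cost me some. I still owe three controls: patching for latency below 10 ms and jitter below 1 ms, recovery on washout, and CNQX plus APV for antidromic firing.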